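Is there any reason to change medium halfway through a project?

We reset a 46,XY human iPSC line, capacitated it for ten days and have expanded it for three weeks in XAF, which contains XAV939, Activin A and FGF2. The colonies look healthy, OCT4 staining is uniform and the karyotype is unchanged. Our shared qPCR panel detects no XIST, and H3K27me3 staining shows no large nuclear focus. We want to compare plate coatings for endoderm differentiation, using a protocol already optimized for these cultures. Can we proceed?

Best answer: Yes, stay with XAF and run the coating comparison.

Those readouts would be worrying in a female line. After resetting and capacitation, female cells have a newly inactivated X that tends to erode faster in XAF, despite the continued Wnt inhibition. One would expand them in E8 and watch for disappearing XIST clouds and H3K27me3 domains.

Your line is 46,XY. Its single X is supposed to be active, so there is no inactive X to preserve. Undetectable XIST and the absence of a large H3K27me3 focus are exactly what you should see. Moving to E8 would bring no benefit on this score and could mean retuning your differentiation. You do not need XIST and XACT FISH either.

Bank some cells, then seed all coatings from the same batch at the same density. Apply your established protocol and quantify endoderm with your usual markers, such as SOX17 and FOXA2. Repeat with independent differentiations at similar passage numbers, and carry on with routine mycoplasma and karyotype checks.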